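Glance at the kinetics of KPC-2 in phosphate buffer and you'd take this antibiotic-degrading enzyme for several times less efficient than it is. Phosphate competes with its substrate. It binds only weakly, but there is so much of it that weak binding is enough.

You could misread neurons just as easily. Replace their chloride with gluconate, and recycling vesicles stop acidifying partway, as though they needed chloride to finish. Use less buffer and they get there, slowly. The trapped buffer was probably soaking up the few protons delivered.

Both times, we blame the thing under study for what its surroundings did. Keep that in mind for this choice.

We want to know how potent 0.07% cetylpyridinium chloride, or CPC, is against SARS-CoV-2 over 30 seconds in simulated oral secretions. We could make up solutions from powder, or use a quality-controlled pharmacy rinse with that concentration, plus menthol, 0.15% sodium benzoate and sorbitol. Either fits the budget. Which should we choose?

What surrounds the CPC in that bottle? There are about five benzoate ions for each molecule of it. CPC is our enzyme or vesicle, and the preservative is our buffer. The chemistry differs, so the analogy only tells us where to look. But benzoate is known to weaken CPC, probably by gathering it into micelles and leaving less to attack the viral envelope. You could conclude that CPC misses the 4 log10 standard, when by itself it clears it comfortably.

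Choose the powder, because a finished rinse can greatly understate its active ingredient. Test 0.07% CPC alone, then with 0.15% benzoate added back, keeping pH, soil load and time identical. Run the rinse alongside to see whether that mixture accounts for its performance, and quote CPC's potency from the pure solution.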